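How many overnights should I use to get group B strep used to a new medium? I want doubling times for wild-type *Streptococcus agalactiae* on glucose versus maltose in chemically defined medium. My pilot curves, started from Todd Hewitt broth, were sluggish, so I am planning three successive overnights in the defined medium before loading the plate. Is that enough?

You could end up reporting a mutant's doubling time as the wild type's. Defined medium can enrich mutants of FabT, the fatty acid synthesis repressor, within one to three overnights, so use none. Grow separate colonies overnight in Todd Hewitt, refresh to OD600 0.4, wash twice in sugar-free defined medium, and inoculate at 0.05. Skip the first one or two doublings when fitting log OD. Then sequence *fabT* from the whole inoculum and each sugar's final cultures, looking for mixed peaks. The evidence covers only one strain background and recipe, so check yours.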